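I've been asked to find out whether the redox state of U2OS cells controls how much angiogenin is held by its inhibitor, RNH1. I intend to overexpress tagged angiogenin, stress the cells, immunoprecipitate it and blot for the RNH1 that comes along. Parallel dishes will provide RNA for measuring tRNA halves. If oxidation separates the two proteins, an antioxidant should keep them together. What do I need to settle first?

I must pick the stressor deliberately, and it should be 100 µM menadione for 2 hours. In U2OS cells, both menadione and arsenite reduce RNH1 binding to overexpressed angiogenin, but N-acetylcysteine (NAC) restores binding and prevents cleavage only with menadione. Peroxide alone frees the RNases poorly. Arsenite would thus give me no rescue, and peroxide little to rescue.

Findings vary from lab to lab, so I'll first run vehicle, menadione, 500 µM arsenite and 1 mM peroxide, each with and without 5 mM NAC. I'll score viability and blot for 5′ tRNA-Gly-GCC halves. Dying cells or a different pattern will mean revisiting dose, time and agent.

Even a perfect NAC rescue won't establish redox control. Menadione could conceivably attach to RNH1 cysteines, with NAC merely intercepting the drug. My claim therefore needs protection by a non-thiol antioxidant too. Ascorbate is out because it makes peroxide with menadione.

Provided the pilot behaves, I'll immunoprecipitate from four conditions: vehicle, menadione, menadione with NAC, and menadione with the non-thiol antioxidant.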